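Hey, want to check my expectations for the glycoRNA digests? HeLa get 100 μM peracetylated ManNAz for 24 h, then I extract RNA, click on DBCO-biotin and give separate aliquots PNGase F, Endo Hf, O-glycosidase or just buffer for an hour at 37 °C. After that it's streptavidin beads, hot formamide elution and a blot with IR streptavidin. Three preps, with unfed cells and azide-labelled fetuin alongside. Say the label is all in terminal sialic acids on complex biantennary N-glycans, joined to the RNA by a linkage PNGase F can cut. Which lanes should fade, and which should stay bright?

Clicking first means that the enzymes meet a bulkier substrate than the native glycan. To create false resistance, the tag would have to obstruct cleavage at the core. It sits on terminal sialic acid, several residues away, and PNGase F tolerates widely varying antennae, so substantial obstruction is unlikely.

Released glycans retain their biotin and can still bind the beads. However, total biotin is the same across aliquots, and free glycans will not be retained at the RNA's position on the blot, so they should not preserve the band.

Fetuin is an imperfect comparator because folding can restrict PNGase F, and it also carries sialylated O-glycans. Residual fetuin signal therefore need not indicate failed RNA digestion. It should be denatured and read on a protein blot.

The PNGase F lane should fade strongly, approaching the unfed background if digestion is complete. Buffer, Endo Hf and O-glycosidase lanes should stay similarly bright, because Endo Hf does not cut complex N-glycans and O-glycosidase requires unsialylated O-linked cores. Unfed samples should be essentially blank. Fetuin should shift and lose some signal with PNGase F, while changing little with the other two enzymes.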